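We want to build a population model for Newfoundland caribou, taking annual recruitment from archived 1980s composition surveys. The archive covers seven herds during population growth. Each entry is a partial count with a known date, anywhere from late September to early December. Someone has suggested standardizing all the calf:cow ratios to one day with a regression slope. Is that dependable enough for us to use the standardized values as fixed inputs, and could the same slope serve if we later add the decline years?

Composition ratios come from the groups a crew happens to find on a particular day, and in your period they vary with that day. Later autumn surveys during growth record about 10 more calves per 100 cows per month. That is an average across herds and years, which an individual herd need not follow. Left alone, a two-month difference in scheduling could enter your model as a recruitment difference of around 20 calves per 100 cows.

Standardizing is reasonable, but it does not guarantee better inputs. The slope may reflect mothers turning up late in visible groups. It could also reflect late flights falling in good calf years, in which case you would be subtracting real variation. Use it to see how far your conclusions depend on timing.

1. List each survey's herd, year, day of year, ratio and sampling error, and note any change of method.

2. Regress ratio on day of year, including herd and a linear year trend. Keep the daily slope and both 95% confidence limits, whether or not it is significant.

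3. Fit the decline years separately when you add them. The effect then is slight or absent, so the 1980s slope would not serve.

4. Pick a reference day well within the archive's dates, such as November 1.

5. Calculate standardized ratio = recorded ratio − daily slope × (survey day − reference day). Make three input sets, one from the estimate and one from each limit.

6. Run the model on all three, drawing sampling error for every survey, and show a run with the raw ratios alongside.

7. Before treating two years as different, multiply each slope limit by the gap between their survey days. If either product, together with sampling error, could cover the difference, leave it unresolved.

Enter recruitment as a range instead of a fixed value, and base your advice on the model conclusions that hold at both slope limits.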